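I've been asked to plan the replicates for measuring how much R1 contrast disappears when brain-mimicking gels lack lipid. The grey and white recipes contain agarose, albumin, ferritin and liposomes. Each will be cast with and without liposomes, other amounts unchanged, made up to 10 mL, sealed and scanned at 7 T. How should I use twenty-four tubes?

I'll be crediting a loss to one missing ingredient, which misleads if something else goes with it. Prolines meant to block one shape of a herpes surface protein probably destabilize its native shape too. With SDS-cleared brain, the unintended change is swelling, which probably weakens non-lipid contrast by dilution.

For that to happen here, the other ingredients would have to be lost or spread through more space. Their amounts are fixed and every gel is 10 mL, so neither is possible.

I'll make six independent batches of the four recipes, calculate the fraction of white-minus-grey contrast lost within each batch, and report the mean and confidence interval as the effect of omitting lipid.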